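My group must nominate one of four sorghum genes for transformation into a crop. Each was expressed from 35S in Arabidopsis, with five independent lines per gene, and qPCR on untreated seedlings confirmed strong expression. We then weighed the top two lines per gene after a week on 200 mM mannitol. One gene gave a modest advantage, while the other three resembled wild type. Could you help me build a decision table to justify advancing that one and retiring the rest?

The table needs a column for expression on mannitol before it can justify retiring anything. A transcript may be plentiful in untreated 35S plants yet scarce under stress, so your best gene could be among the apparent failures. This has little documentation, and your own plants are the way to find out whether it applies.

Grow every line and wild type with and without 200 mM mannitol, collecting three or more independent pools during the assay week. For each, take transgene Ct minus the mean Ct of references that mannitol leaves unchanged. Enter this ΔCt for both media, plus the proportion remaining, 2^−(mannitol ΔCt − untreated ΔCt). Within each gene, select the lines with the lowest mannitol ΔCt, and repeat the weighing if your selection changes.

Then assign verdicts:

- Advance a gene whose well-expressing lines reproducibly outperform wild type.
- Lower its priority if expression stays high on mannitol without benefit.
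- Mark it unresolved if there is no benefit and expression falls beyond replicate noise across independent lines. That construct needs troubleshooting before the gene can be judged.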